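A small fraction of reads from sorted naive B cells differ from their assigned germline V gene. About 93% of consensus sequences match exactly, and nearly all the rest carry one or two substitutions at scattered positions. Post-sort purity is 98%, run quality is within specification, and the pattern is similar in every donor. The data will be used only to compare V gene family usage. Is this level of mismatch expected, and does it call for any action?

Yes, this is expected, and it needs no corrective action for a comparison of V gene family usage.

One or two scattered substitutions are typical of residual reverse transcription, PCR and sequencing errors. Consensus building cannot remove errors introduced during reverse transcription, and it is less effective when only a few reads support a molecule. The 2% sort impurity may also contribute some memory cells, which would explain the occasional more heavily mutated sequence. An unlisted germline allele would instead produce the same substitution repeatedly within a donor.

V gene families differ at dozens of positions, so mismatches at this level will not change family assignments. Keep those sequences, since requiring an exact match discards useful data and can bias against alleles missing from your reference.

Go ahead and calculate family frequencies per donor, counting each unique productive rearrangement once so that transcript abundance does not distort the result. Report the sort purity and the 93% exact match rate in your methods.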